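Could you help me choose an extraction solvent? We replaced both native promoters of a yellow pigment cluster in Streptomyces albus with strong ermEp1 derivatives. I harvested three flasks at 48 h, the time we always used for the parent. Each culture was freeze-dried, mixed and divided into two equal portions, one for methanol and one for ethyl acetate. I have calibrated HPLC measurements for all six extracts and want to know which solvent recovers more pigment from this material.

Compare the extracts directly. Harvest time can mislead when you rank strains with different promoters, because replacements may start production later and sustain it for days longer. Your paired portions, however, came from the same dried culture, so both began with the same amount of pigment.

Multiply each concentration by its extract volume and divide by the portion's mass. For each flask, subtract the ethyl acetate yield from the methanol yield. Report the mean difference with its paired 95% confidence interval, and choose the better solvent if the difference is clear.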